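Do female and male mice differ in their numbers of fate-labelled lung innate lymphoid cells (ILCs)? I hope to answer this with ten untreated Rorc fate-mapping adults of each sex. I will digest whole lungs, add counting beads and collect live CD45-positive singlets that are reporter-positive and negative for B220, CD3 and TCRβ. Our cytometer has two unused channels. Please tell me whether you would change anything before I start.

I would put CD5 in one of those channels. T cells bear the same label and are far more abundant than ILCs. In lung, CD5-positive T cells that evade your exclusions can make up some three quarters of the gate, so an apparent sex difference could really be a difference in T cells.

Define CD5 positivity with a fluorescence-minus-one control and each lung's own T cells. Measure the positive fraction, f, within your gate for every mouse, and multiply its bead-based count by (1 − f). This counts all positive events as contaminants and the remainder as ILCs.

The escaping cells may have reduced their surface CD3 and receptor upon activation, although your staining and cutoffs could instead be responsible. If brighter, well-titrated CD3 and TCRβ reagents largely abolished the leak, I would favour the technical explanation. If CD5-positive events then stayed negligible in both sexes, I would change my advice and accept your original gate. Until you see that result, compare the sexes using CD5-negative counts.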